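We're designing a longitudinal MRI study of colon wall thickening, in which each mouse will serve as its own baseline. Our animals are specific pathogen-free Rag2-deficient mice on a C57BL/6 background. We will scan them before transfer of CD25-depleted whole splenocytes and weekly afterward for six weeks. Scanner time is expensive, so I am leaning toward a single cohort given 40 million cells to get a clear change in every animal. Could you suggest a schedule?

Give 20 million cells and finish scanning by day 28. At 40 million these mice keep normal colons, so you would be paying to image animals with no colitis. With only one cohort, you could easily blame the flat measurements on the scanner.

The larger inoculum carries around 6 million conventional CD4 cells. Combined with donor B cells and the CD25−Foxp3+ regulatory cells that depletion leaves behind, that number prevents disease. Each of the three is necessary. Halving the inoculum leaves the mixture unchanged but makes the CD4 pool too small to protect.

Here is the schedule:

1. During the week before transfer, acquire baseline images and weights.
2. On day 0, deplete CD25+ cells and check the product by flow cytometry. Deliver 20 million viable splenocytes into a tail vein. They should include roughly 3 million CD4+CD25− cells.
3. Scan on days 7, 14, 21 and 28. Cancel the later sessions, since this dose is lethal to most recipients in four to five weeks.
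4. Agree on humane endpoints with your veterinarian, inspect the mice daily as disease develops, and assess their fitness before each anesthetic.
5. After the last scan, or at earlier euthanasia, obtain blinded histology to compare with wall thickness. Rising weight does not rule out severe inflammation.

Should you later want a bigger dose with B cells retained, first test it beside 20 million, using a single preparation, matched mice and the same histology schedule. Accept it only if it produces unmistakable colitis that is at least as bad. If neither arm becomes diseased, investigate depletion and gut flora and try a smaller number.

The simpler route to more T cells is to remove both B220+ and CD25+ cells and inject 20 million of the remainder. For the present study, book four weeks of follow-up and use 20 million CD25-depleted splenocytes.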